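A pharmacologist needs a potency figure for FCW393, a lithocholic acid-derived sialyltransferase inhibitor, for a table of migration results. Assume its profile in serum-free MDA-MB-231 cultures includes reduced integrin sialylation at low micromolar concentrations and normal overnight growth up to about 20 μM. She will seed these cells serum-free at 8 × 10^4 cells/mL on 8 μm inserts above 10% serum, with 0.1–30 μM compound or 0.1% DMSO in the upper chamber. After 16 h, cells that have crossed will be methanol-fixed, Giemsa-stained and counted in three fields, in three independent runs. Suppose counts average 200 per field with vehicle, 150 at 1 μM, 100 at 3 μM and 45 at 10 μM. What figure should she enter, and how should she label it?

The counts are 75%, 50% and 22.5% of vehicle at 1, 3 and 10 μM, which fits an ordinary inhibition curve with a midpoint of 3 μM and a slope near one.

A seeded cell can remain above the filter, die, divide, cross and stay attached, or cross and fall off. For toxicity to explain the midpoint, roughly half the cells would have to be lost at 3 μM. Yet overnight growth is normal up to about 20 μM in serum-free culture, where no albumin protects the cells. Death or slowed division therefore cannot reasonably explain the results at 1–10 μM, although the 30 μM point is suspect. These adherent cells should also remain on the underside in serum, and methanol fixes them in place, so the counts should represent crossing once the upper face is cleared.

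The compound can enter cells, adsorb to plastic or diffuse into the lower chamber, where albumin may bind a lithocholic acid derivative. With typical volumes, complete mixing would dilute it roughly three- to fourfold. However, diffusion through millimetres of medium takes many hours, and the cells start on the dosed side. Their average free exposure could be roughly two- to severalfold below the added concentration. That warrants stating the dosing arrangement, but does not alter a migration potency conventionally expressed as concentration applied. Reduced integrin sialylation in the same range is consistent with the intended mechanism, without proving it.

She should enter IC50 ≈ 3 μM, labelled as inhibition of serum-directed MDA-MB-231 transwell migration at 16 h, using nominal concentrations added to the serum-free upper chamber. Uncertainty should come from fits to the three runs, excluding 30 μM. A footnote can state that growth is unaffected up to about 20 μM and that this is a cellular migration value, distinct from an enzyme IC50.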